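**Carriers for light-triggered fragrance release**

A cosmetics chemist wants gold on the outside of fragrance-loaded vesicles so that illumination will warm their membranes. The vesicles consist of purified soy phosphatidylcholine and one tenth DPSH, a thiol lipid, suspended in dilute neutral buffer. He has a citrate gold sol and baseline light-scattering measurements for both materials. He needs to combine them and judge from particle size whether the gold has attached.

Give the vesicles a positive charge before they meet the sol. DPSH's phosphate makes them negative, so simple mixing leaves citrate gold repelled and out of the thiols' reach. Start with phosphatidylcholine, cationic DOTAP and DPSH at 65:25:10 by mass. Because this ratio is borrowed from DOPC vesicles, confirm a positive zeta potential in your buffer. Stir the vesicles into the gold and allow two hours. Attachment should raise the Z-average by roughly two gold diameters, with no extra peak and polydispersity around 0.2 or less.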